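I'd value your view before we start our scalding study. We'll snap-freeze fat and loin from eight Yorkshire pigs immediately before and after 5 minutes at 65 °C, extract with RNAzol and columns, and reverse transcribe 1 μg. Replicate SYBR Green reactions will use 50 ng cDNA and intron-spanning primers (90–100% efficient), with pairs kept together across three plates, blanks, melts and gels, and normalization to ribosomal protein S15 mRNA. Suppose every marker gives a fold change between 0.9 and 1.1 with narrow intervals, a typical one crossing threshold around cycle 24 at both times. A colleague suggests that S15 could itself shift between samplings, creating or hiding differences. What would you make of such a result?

A normalized fold change responds to the ratio of target to S15, so the colleague's concern is sound in principle. If S15 alone shifted, however, every unchanged marker would appear to move in the opposite direction. A twofold rise in S15 would give fold changes near 0.5. To produce values between 0.9 and 1.1 while hiding real effects, S15 and every marker would have to move together by almost the same factor.

The raw threshold cycles test that possibility. With fixed RNA and cDNA inputs, they reflect each transcript's abundance in total RNA without reference to S15. A hidden twofold change would move a marker from cycle 24 to about 23 or 25. A typical marker instead stays near 24, and since its ratio to S15 is also steady, S15 must be about steady too. Blanks, melts, gels and intron-spanning primers make a constant background of primer dimers or genomic DNA an unlikely explanation.

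Uniform RNA loss is the remaining possibility, because loading 1 μg each time would conceal it. Fragmentation or selective loss of mRNA would tend to delay the threshold cycles, so messenger and ribosomal RNA would have to disappear in proportion while leaving the remainder equally amplifiable. That is implausible in five minutes, especially as substantial heating reaches only roughly the outer half centimetre of the carcass.

The result would mean what it appears to mean: scalding changed these markers by no more than about 10%, give or take the narrow intervals, in the fat and loin sampled. Reporting the paired raw S15 cycles would answer the colleague directly from data already collected. The conclusion would not automatically extend to untested, rapidly induced stress transcripts, but the study can proceed as planned.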